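Blisters rise on the membranes of BeHAPe cells, a human line engineered for electrical recording, when they are resuspended in fresh medium or pipetted hard. An unintended mutation is probably responsible. Workers use conditioned medium and record soon after changing the bath. A step that suits the parent line can evidently damage its derivative.

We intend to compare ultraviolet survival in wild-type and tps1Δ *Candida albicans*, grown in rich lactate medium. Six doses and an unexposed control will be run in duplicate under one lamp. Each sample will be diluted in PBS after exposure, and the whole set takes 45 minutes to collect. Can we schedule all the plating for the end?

This plan also leaves altered cells waiting in an unfamiliar liquid, where harm can accumulate unnoticed.

- The engineered line corresponds to the trehalose-deficient mutant.
- The change of medium corresponds to dilution in PBS.
- Blistering corresponds to lost colonies, which give no visible warning.

Early samples would wait longest. If the control came first and lost most cells, the mutant would look too resistant.

These tps1Δ cells lose viability within 20 minutes in PBS, apparently by hypoosmotic shock. Even equal waits would not ensure that normalization cancels this, since irradiated cells may differ in fragility. The remedy here is osmotic support, so dilute both strains in sterile 1 M sorbitol and plate each sample promptly. Before batching, compare sorbitol, PBS and growth medium over the full 45 minutes, using exposed and unexposed cells, and accept only a schedule that preserves recovery in every group.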